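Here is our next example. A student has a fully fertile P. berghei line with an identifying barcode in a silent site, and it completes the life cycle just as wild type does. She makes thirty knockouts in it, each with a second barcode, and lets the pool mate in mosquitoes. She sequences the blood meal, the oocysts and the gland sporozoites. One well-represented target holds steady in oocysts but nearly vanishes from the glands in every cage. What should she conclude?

She has a candidate for sporozoite formation or gland entry. You would hesitate if her shared barcode marked a sterility mutation such as Δmap2, because that background can itself lose ground after fertilization and complicate every result. But her barcode disrupts nothing, and the parent transmits normally. So she compares target frequencies with those in the blood meal, as usual, and takes the late drop at face value. The oocysts made DNA, yet few sporozoites reached the glands. Her next job is to confirm that with a clonal knockout.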